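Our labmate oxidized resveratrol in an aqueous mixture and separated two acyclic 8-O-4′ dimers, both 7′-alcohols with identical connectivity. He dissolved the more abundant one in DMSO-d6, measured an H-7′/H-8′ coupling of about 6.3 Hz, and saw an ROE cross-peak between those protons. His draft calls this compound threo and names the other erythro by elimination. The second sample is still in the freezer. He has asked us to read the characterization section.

Most people would start as he did, with the neolignan rule of 7–9 Hz for threo and 3–4 Hz for erythro, and pick the nearer range. However, that rule comes mainly from chloroform spectra. For these dimers in DMSO-d6 the gap essentially vanishes, and the frozen isomer should give almost the same coupling. The ROE adds no support, since it also fails to tell the isomers apart. Rotation about C-7′–C-8′ probably averages the coupling, although this is unproven. The 7′-ethers behave likewise, so lost hydrogen bonding by the hydroxyl cannot explain everything.

He should redo the assignment as follows.

1. Retrieve the second isomer and record carbon spectra of both in DMSO-d6 under identical conditions, resolving a few tenths of a ppm. This direct comparison matters most.
2. Find C-7′ and C-8′ using HSQC and HMBC. They should lie around 76 and 83–84 ppm, respectively. He should not borrow assignments from an ether, where the order is reversed.
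3. Take the compound with both carbons further downfield as provisionally threo. The expected difference is only about 0.5–1 ppm.
4. Run both compounds in acetone-d6, where he should expect around 7 Hz for threo and a little under 6 Hz for erythro. He should measure the H-8′ doublet, because H-7′ may carry an extra hydroxyl splitting of about 5 Hz.
5. Confirm that the larger acetone coupling and the downfield carbons belong to the same compound. If they do not, or if the frozen sample is unusable, the assignment remains tentative.
6. Consult published shifts only for the same C-7′ substituent and solvent. Erythro in acetone can appear further downfield than threo in DMSO, so mixing solvents could reverse his answer.

The revised section should claim only relative configuration. It should also acknowledge that the acetone check has little precedent and that these criteria have not been anchored by crystallography.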